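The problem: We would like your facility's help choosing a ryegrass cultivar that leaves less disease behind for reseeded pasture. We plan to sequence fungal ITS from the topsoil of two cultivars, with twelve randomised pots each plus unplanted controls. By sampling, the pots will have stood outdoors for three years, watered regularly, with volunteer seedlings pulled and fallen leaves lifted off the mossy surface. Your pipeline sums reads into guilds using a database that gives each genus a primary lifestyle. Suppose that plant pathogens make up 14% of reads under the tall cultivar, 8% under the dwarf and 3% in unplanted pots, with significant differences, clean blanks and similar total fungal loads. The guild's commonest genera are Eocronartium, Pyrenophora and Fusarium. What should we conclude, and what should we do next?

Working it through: Let's think about what ends up in the tube. A topsoil sample from these pots holds three years of roots and debris, plus some of that mossy surface, because pulling seedlings and lifting leaves would leave the moss in place. Its fungi get extracted with everything else, and the pipeline then labels them without asking which plant they attack.

Could the difference be technical? Clean blanks argue against contamination, randomisation covers pot position, and similar fungal loads make it unlikely that the percentages merely reflect other fungi declining. Weeding also makes volunteer hosts a poor explanation. So I believe the difference in reads.

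But look at the names. I know Eocronartium as a parasite of mosses, which earns it the plant pathogen label without making it a threat to ryegrass. Pyrenophora does include ryegrass pathogens, while Fusarium mixes pathogens with harmless residents that ITS separates poorly. A taller canopy could keep the surface shadier and damper, favouring moss or its infection, while unplanted pots dry in the sun. That could give 14%, 8% and 3% with no difference in danger to the next sowing. It is only a possibility, since we haven't seen each genus's share, and the same damp canopy could favour Pyrenophora too.

The existing reads can tell us a lot here. I would split the guild by genus in every pot and repeat the comparison without Eocronartium. If the gap vanishes, the headline result was probably about moss. If it persists in likely grass pathogens, the dwarf becomes a reasonable candidate, although DNA still doesn't show that the inoculum is infective.

For the choice itself, I would sow the intended pasture seed into soil from each pot, keeping pots as the replicates, and score emergence, lesions and biomass against a pasteurised portion of the same soil.

For now, I'm confident that these totals cannot justify recommending the dwarf. Conclude only that the cultivars leave different fungal communities, reanalyse without the moss parasite, and let disease in the reseeded soil decide.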